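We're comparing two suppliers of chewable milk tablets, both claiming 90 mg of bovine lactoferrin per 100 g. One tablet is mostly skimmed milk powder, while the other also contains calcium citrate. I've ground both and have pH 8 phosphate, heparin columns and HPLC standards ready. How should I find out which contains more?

Spike both powders first, because calcium can inhibit heparin capture and create a false difference. Extract twice in your buffer, warmed, and divide the measured increase by the amount added. Plain phosphate is frequently enough, but labs' experience is mixed, notably with partially hydrolysed formula, for unknown reasons.

If under about 90% returns, use pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together. Check the slurry's pH, since recovery declines towards 8. Below 100 mg/100 g, consider two or three extractions. Then spike again, as this recipe rests on one lab's dairy work.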